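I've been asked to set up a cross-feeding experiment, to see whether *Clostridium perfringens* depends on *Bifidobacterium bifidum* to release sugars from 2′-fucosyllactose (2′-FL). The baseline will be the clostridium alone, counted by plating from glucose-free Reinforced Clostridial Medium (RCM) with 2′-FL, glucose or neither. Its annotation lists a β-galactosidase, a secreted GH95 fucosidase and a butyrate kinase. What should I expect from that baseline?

A claim of dependence rests on a failure to manage alone, and I'd be observing that failure under only one regime. Organisms don't show their full repertoire in every setting, so self-sufficiency could pass unnoticed.

Here I expect growth on glucose and quite possibly no gain from 2′-FL. If the partner then raised the counts, I'd credit it with supplying an activity that the clostridium may already have.

RCM can give just this false impression of *C. perfringens*, which can consume 2′-FL in yeast-Casitone medium despite looking negative in RCM. The explanation is unknown. A GH95 gene points towards the medium mainly when there's a secretion signal or a fucosyllactose transporter, and ours is annotated as secreted. I'll check the sequence for both.

Before mixing any cultures, I'll grow the clostridium alone in both media with 1% 2′-FL for 48 hours, with no-sugar, glucose and uninoculated controls for each. I'll follow sugar loss by thin-layer chromatography and measure acetate and butyrate. If loss comes with extra growth or acid in either medium, I'll record it as an independent user in that medium.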